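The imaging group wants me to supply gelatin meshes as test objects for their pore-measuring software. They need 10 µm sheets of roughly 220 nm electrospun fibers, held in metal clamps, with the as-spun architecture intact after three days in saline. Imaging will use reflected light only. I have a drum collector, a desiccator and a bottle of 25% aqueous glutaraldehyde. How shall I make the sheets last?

Glutaraldehyde's autofluorescence would be most people's first complaint, but it won't trouble reflected-light imaging.

My real difficulty is that I must preserve a shape using something that can also melt it away. When a fixative comes with moisture, a water-sensitive specimen may deform first and be fixed second. Even with vapor, my fibers could fatten and merge, and the group would blame their software for finding too few pores.

So I'll build each sheet on about 175 µm of electrospun polyvinylpyrrolidone (PVP). The gelatin goes directly on top, and the pair spends 90 minutes over the 25% solution in a closed chamber in the hood. I mustn't be alarmed when the underside turns to film. The PVP does that, seemingly by taking in the water, while the gelatin stays unflooded and keeps its diameter. It remains soluble too, so I can clamp the supported sheet dry and then soak the backing off.

With so little evidence on how much this helps, I'll include a bare sheet, measure about 100 fibers by electron microscopy before and after crosslinking, and check the mesh again after three days in saline, where even crosslinked gelatin may swell.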